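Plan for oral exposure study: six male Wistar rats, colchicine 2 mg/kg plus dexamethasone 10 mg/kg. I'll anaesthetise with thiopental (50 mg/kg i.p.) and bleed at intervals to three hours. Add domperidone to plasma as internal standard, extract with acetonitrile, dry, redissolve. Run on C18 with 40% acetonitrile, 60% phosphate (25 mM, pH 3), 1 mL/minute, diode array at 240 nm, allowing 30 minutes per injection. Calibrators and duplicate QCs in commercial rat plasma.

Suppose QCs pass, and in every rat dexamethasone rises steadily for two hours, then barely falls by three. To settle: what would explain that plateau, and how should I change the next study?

Passing QCs support the extraction and calibration, but commercial plasma contains no thiopental, which will extract into acetonitrile and absorbs at 240 nm. Could it be propping up the dexamethasone peak? It would have to co-elute, and its time course would have to fit. After a single intraperitoneal dose, thiopental peaks early and then declines, so substantial overlap would give a large signal in the first samples. A steady two-hour climb is the wrong shape, and the stored diode-array spectra would readily reveal its strong band near 290 nm. It is not a persuasive explanation.

Ordinary kinetics fit well. Dexamethasone's half-life in rats is a few hours, so even with absorption complete, I would expect only a rough 15–30% fall between hours two and three. Near the peak, drug is still arriving from the gut and offsets much of that loss. Anaesthesia slows gastric emptying and gut motility, which probably prolongs this input. With only one hour of data beyond the peak, I cannot estimate terminal half-life or total AUC, or infer that colchicine has reduced clearance.

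The plateau is most likely a broad absorption peak, with sampling stopped before elimination dominates. Next time I will use conscious, cannulated rats, keep the early samples and add 4, 6, 8, 12 and 24 hours, using small volumes to stay within blood-sampling limits. That should capture the decline.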